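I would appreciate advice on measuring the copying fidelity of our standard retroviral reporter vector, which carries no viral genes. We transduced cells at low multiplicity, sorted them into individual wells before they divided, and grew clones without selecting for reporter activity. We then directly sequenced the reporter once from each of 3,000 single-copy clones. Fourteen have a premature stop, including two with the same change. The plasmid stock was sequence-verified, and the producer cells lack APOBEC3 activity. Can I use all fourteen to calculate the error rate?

Yes, all fourteen count. Matching stops need merging when they may be descendants of one mutant, as in an ongoing infection where defective genomes persist, probably by borrowing proteins from intact ones. Your vector cannot spread, and you separated the cells before division. Every sequence therefore records its own round of reverse transcription. A chance match is also unsurprising when fourteen changes fall among the limited targets of a short reporter.

1. Compare each sequence with the plasmid and confirm that each stop needs only one base change. If so, N is 14.

2. Count the single-base substitutions that could create a stop in the region you read. Multiply by 3,000 to obtain T.

3. Calculate μ = 3N/T. The three accounts for the three alternative bases at each position, which are assumed equally likely.

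4. Give an exact Poisson interval. For fourteen events, substitute about 7.7 and 23.5 for N to get the 95% limits.

Report this as the rate per nucleotide for one vector cycle, including transcription in the producer cells. Merging the matching pair would discard a real observation.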